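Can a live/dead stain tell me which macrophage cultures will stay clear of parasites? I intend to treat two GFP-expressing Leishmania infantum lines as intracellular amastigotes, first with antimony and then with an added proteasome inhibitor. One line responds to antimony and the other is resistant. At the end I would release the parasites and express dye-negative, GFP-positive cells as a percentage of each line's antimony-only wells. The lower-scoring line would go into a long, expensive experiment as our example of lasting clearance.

Best answer: Check what grows back before you spend the money. In L. donovani promastigotes given antimony and then bortezomib, that percentage can put lines in the wrong order. An arrested, sensitive line looks nearly as healthy as its control, yet most cultures do not return within three weeks. A resistant line can look wiped out and return reliably. Your amastigotes may or may not follow suit, and a few extra wells are a cheap way to find out.

Set aside independent wells for each line and treatment, including antimony alone. Release the parasites, wash them thoroughly, note the absolute viable count and transfer them to drug-free promastigote medium at 26 °C. Look weekly for motile cells. On day 21, divide the number of positive cultures by the number set up. Hold the negatives for six to eight weeks, since promastigotes can need five to recover from antimony alone.

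Report your stain as a description of the last treatment day, and choose the line by how many cultures remain negative at the final inspection.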